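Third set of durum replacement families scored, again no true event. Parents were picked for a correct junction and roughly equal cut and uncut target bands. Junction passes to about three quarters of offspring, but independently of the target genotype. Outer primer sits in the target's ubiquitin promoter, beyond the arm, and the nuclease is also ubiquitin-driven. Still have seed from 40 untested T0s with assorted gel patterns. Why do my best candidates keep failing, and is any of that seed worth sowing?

Your criteria probably select for donor integrated elsewhere. Three quarters transmission, independent of the target, means a single unlinked insertion. Your outer primer likely also binds the nuclease's ubiquitin promoter, so T-DNA recombining with itself or another copy can create a real, correctly sized junction. Ectopic targeting would segregate the same way. Equal cut and uncut bands can simply reflect an indel or chimerism.

The remaining seed is worth one screen, starting with T0s whose target amplicon fully resists digestion and that gave any junction, even an oversized one. If the target was homozygous, losing both sites probably marks the strong, early cutting that favours heritable replacement. An oversized junction can be true targeting with end joining on that side. This ranking is tentative, and indels alone can destroy both sites, so check offspring:

- Rescore the digests against a fully cut recipient control. Sow resistant families first, half-cut ones in spare places, and mostly cut ones last.
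- Check the primer against the whole construct, and test plasmid mixed with recipient DNA. A band reveals an assay artefact, but a blank cannot exclude recombination in the plant.
- Move the primer into sequence unique to the target locus, and assay the other junction too, without requiring two correct ends.
- Genotype about twelve seedlings per family, more for suspected chimeras. Look for those that keep the junction but lack the original allele, using a PCR that also detects its indel versions.
- Confirm individuals by long-range PCR spanning both arms, sequencing and a Southern. A true replacement must segregate as an allele of the target.

If nothing passes, try offspring retaining nuclease, donor and an intact target, where new events can arise, before retransforming.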